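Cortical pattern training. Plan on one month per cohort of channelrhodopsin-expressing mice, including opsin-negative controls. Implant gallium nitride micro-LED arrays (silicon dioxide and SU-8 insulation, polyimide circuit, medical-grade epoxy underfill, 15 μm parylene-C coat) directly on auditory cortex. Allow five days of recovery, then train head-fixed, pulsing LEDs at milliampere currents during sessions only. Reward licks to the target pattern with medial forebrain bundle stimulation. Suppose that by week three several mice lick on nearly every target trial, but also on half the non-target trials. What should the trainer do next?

Keep training, and make licking to the non-target pattern costly. Add a timeout of several seconds after false alarms, require a brief lick-free period before each trial, and keep the patterns and currents fixed. Track d′ for each mouse, and confirm that opsin-negative controls remain at chance.

These mice already discriminate, but they are biased towards responding. A hit rate of about 95% with 50% false alarms gives a d′ of roughly 1.6. When brain stimulation is highly rewarding and a wrong lick costs little, licking whenever in doubt is a good strategy, so improvement should come mainly from fewer false alarms.

Fluid damage to the LEDs is an unlikely explanation. A 15 μm parylene-C coat over insulated, underfilled devices is a substantial barrier for a one-month implant powered only during sessions. Near-perfect target responses, well above the non-target rate, also indicate that a usable stimulus is still arriving. Continue until performance meets a preset criterion, such as d′ above 2 for three consecutive sessions.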